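Biology often delivers a full result on a fraction of its capacity, which makes damage easy to miss. Bacteria sense their surroundings through enzymes called sensor kinases. A severely slowed version can still drive a normal reporter response, and its weakness emerges only when the purified enzyme is timed.

Platelets, the cells that help blood clot, can lose half their pulling force without visibly changing shape, probably because little motor activity is needed to look normal. Their molecular packing is more revealing. Both familiar measurements understate the harm.

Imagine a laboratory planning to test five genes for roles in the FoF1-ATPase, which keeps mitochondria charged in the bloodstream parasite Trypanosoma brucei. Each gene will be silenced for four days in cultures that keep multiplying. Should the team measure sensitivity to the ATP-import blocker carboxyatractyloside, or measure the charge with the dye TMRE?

The dye reports an enzyme's accomplishment, and accomplishments can plateau while capacity varies enormously. Like the reporter or the platelet's outline, staining can stay normal, even with nine-tenths of a subunit gone. Useful genes would be dismissed.

Choose carboxyatractyloside, which exposes the weakness in living cells. On the little evidence available, strong depletion lowers the half-inhibitory dose tenfold or more, probably because the remaining enzyme cannot withstand short rations. Attacking the enzyme directly with oligomycin gives only about twofold. Compare silenced and unsilenced cells across ten threefold dilutions, starting in the millimolar range, and confirm hits by examining the complexes on native gels.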